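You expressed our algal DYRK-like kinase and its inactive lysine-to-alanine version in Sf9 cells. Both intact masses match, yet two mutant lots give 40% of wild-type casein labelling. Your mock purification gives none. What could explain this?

My leading suspicion is that the mutant isn't fully inactive. Losing the ATP-site lysine leaves most kinases near background, but a divergent DYRK can keep enough activity to explain your signal. In a divergent sequence we could also have targeted a neighbouring lysine. The same 40% in two lots fits intrinsic activity better than accidental wild-type carryover. The other serious candidate is an Sf9 kinase, such as CK2, bound to your protein. It would be absent from the mock and could be too scarce to see by intact mass.

I'd first recheck the lysine against a predicted structure and revisit the spectra. The mutant should be 57 Da lighter, plus or minus 80 Da for each difference in phosphorylation. DYRKs typically autophosphorylate their activation-loop tyrosine, so finding that site modified in the mutant would support residual activity.

The quickest bench test is to compare both proteins on DYRKtide across roughly 10 µM to 1 mM ATP, within the linear range, since saturated wild-type labelling would exaggerate the mutant's share. Activity on DYRKtide with a higher ATP requirement suggests a weakened mutant. Casein labelling that disappears after a 0.5 M salt wash and gel filtration suggests a passenger.

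Since it's hard to predict which change will inactivate a divergent kinase, I'd make two more mutants and use fresh resin: catalytic-loop aspartate to asparagine, and activation-loop tyrosine to phenylalanine. I'd assay equal amounts beside wild type, the lysine mutant and the mock. Whichever is well folded and blank becomes your control. If both still label casein, I'd look for a contaminant by tryptic mass spectrometry.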